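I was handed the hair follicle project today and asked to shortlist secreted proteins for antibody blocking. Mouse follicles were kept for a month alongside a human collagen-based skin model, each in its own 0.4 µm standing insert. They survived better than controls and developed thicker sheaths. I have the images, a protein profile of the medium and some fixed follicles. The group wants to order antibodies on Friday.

My shortlist assumes the benefit traveled through the medium. But fibroblasts can reach a neighboring insert in around three weeks, so those sheaths could be human cells and their matrix. Healthy follicles don't rule that out. The evidence is limited and labs disagree, so I need to check ours. Before we order, I'll stain the fixed follicles, sheaths included, for a human-specific nuclear marker, using skin model and unexposed follicles as controls. Until separation is verified, I can only say that co-culture helped and contact wasn't excluded.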